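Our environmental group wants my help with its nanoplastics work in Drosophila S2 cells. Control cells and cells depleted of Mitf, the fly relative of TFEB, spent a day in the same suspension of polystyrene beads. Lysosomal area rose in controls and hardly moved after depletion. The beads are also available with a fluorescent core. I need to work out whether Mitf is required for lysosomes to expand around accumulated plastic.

Measuring how much plastic gets inside each population comes before anything else. I will apply fluorescent beads at several concentrations, including higher ones for depleted cells, and collect early and late samples. Load will be washed-cell fluorescence per milligram of protein, less the corresponding vehicle value. Confocal sections must show beads in lysosomes, since plastic can stick to the surface.

My concern comes from mouse fibroblasts, where losing TFEB and TFE3 can reduce dextran accumulation without any starvation and leave cholesterol unchanged after liposome feeding. Cells that receive little cargo look deceptively tolerant. Laboratories disagree about that defect, and fly cells may differ, so our own measurement has to decide.

From the calibration I will select concentrations that put equal amounts inside over one day, checking that the suspension buffer is harmless at each. Then I will remeasure load and plot lysosomal area against it. A lower curve after depletion would support a role beyond entry, whereas a common curve would implicate delivery. Loads that never overlap would leave us without an answer.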